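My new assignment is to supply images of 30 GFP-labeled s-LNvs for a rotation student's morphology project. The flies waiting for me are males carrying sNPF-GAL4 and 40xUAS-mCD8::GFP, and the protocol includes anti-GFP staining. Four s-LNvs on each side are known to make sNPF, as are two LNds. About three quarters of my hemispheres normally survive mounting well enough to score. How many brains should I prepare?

Five would do if the driver matched the peptide, but it mostly stays undetectable in these neurons despite the strong reporter. I should budget for under 0.5 cells of either class per male hemisphere, and roughly none in females. Assuming 0.4, I need 30/(2 × 0.4 × 0.75), or 50 brains. That rate is only loosely known, and insertions may differ. I'll first stain a small ZT20 batch for Timeless and PDF, count GFP positives among the identified cells, and recalculate using my own rate.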